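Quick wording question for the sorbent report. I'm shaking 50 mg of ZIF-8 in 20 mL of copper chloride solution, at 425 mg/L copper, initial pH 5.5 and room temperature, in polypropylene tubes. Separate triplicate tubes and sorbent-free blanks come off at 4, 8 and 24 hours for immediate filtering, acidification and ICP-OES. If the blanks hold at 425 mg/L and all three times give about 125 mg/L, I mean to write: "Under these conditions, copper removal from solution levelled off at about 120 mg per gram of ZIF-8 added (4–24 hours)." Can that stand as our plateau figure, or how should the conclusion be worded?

We lose 300 mg/L from 20 mL, which is 6 mg of copper, and dividing by 50 mg of solid gives 120 mg/g. With 125 mg/L still dissolved, the curve hasn't flattened simply because we ran out of copper.

What else could give us that drop? Copper could stick to the polypropylene, be caught by the filter or precipitate unaided, since pH 5.5 is near where that starts at this concentration. But the blanks go through the same handling, so if they hold at 425 mg/L, those explanations fail. Separate tubes also mean that earlier sampling can't have changed the ratio of solid to liquid.

The blanks can't exclude chemistry caused by the ZIF-8 itself. It can raise the pH and precipitate a basic copper chloride, exchange zinc for copper, or partly dissolve and release linker that binds copper into another solid. Those would matter if we claimed an adsorption capacity or an intact framework. Our sentence, though, says removal from solution per gram added, and that remains true by any of these routes.

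Could the flatness mislead us? The solid might keep changing while dissolved copper stays steady, and another dose might give another figure. Still, triplicates agreeing at three times across a sixfold span support a plateau over that window, and we have limited the claim to those hours and conditions.

Yes, if the results come out that way, we can confidently keep the sentence as written: "Under these conditions, copper removal from solution levelled off at about 120 mg per gram of ZIF-8 added (4–24 hours)."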